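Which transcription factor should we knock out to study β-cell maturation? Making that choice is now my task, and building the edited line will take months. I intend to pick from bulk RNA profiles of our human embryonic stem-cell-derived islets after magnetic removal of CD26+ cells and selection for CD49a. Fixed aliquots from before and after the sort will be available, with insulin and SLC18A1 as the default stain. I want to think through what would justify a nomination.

I should stain those aliquots for insulin and somatostatin before nominating anything. In one line and protocol, δ cells are known to come through this selection with the β cells and can account for about a sixth of the yield. The default stain would not name them, and I could spend months on a factor whose transcripts came from the wrong cells. The picture varies from lab to lab, so I cannot simply borrow that fraction.

I will add a nuclear dye and a control with the primaries omitted, then score several hundred nuclei for cells containing somatostatin alone. Apparent double positives in clumps could be two neighbors, so I will inspect them. If δ cells are plain in the input but scarce after selection, I can proceed as planned. Two blank samples would send me back to verify the stain.

With appreciable carryover, I will record the δ share, mark the profiles β-enriched and co-stain each leading factor with each hormone. I will favor one that is clear in β cells and negligible in δ cells.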